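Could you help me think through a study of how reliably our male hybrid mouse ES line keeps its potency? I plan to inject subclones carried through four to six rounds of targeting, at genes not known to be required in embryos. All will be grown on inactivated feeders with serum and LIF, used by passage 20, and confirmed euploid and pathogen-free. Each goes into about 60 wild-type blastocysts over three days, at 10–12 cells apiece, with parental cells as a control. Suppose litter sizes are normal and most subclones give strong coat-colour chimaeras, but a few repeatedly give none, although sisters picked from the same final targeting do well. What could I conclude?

Blastocyst injection was worked out with low-passage, euploid mouse ES cells, mostly male and grown on feeders in serum. It relies on the cells joining the epiblast, competing with host cells and producing distinguishable pigment. Your material fits those assumptions well, and hybrid lines generally tolerate repeated manipulation. The successful subclones also show that the host and coat marker work.

The main difference is the accumulated mutations, which might impair development or pigmentation, alone or in combination, even if none is known to be essential. To explain your result, though, they would have to abolish coat contribution in one subclone while sparing a sister with the same intended genotype and earlier history. That is very unlikely, provided genotyping confirms that the sisters carry the same alleles. An aberrant final targeting event remains possible, but that would itself be a clone-specific defect.

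A poor injection day, or the death of highly chimaeric embryos, could also leave you without chimaeras. However, failure across three days and about 60 blastocysts is hard to blame on handling when the sisters do well. Extensive embryo loss should also shrink the litters, so normal litters suggest that the injected cells are being lost or outcompeted while the hosts develop.

You could conclude that the line usually retains its ability to make strong chimaeras through four to six rounds of targeting, but that occasional subclones lose it despite a normal chromosome count. The likeliest cause is a genetic or epigenetic change acquired during culture or cloning, too subtle for karyotyping, and the intended mutations are not a good explanation. Report the fraction failing at each round, and keep two or three sisters from each targeting as insurance. This measures somatic contribution as seen in the coat, so any claim about germline transmission would need breeding.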